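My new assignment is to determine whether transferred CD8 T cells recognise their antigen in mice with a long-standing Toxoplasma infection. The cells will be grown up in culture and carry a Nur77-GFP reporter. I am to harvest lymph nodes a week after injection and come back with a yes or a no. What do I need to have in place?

I need a division dye on the cells before injection, plus time-matched mice carrying the parental parasite, which lacks the antigen. GFP alone could give me a false no. In at least one such infection it is similar either way at day seven, while full dye dilution is four to six times as common with antigen. Inguinal nodes won't serve as my negative, because they match the brain-draining nodes for dilution there. I'll compare each node type across the two infections, and answer yes if the fully diluted fraction clearly beats the parental one, whatever GFP shows.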